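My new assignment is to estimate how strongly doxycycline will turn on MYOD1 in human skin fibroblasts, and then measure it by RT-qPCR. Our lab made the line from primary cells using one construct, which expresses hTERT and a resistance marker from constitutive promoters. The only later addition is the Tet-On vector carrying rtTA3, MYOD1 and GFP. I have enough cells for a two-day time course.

Most people would start from the vector and predict a low baseline followed by a rise of roughly 10-100-fold. Before adopting that, I ask whether anything in the host could bind Tet operators. The prediction can fail in lines such as HGrC1, where tTA left from Tet-Off immortalization drives the promoter without any drug.

These fibroblasts came from primary cells and received only constitutive hTERT and a marker before our vector. They have no source of tTA, so the ordinary prediction stands, and I have no reason to hunt for it or change switches.

I will harvest wells with and without doxycycline at 0, 24 and 48 hours. For each, I will subtract reference Ct from transgene Ct to obtain ΔCt, then report 2^(untreated ΔCt − treated ΔCt). I expect faint GFP at first and a clear increase after treatment. The same measurements will show whether untreated expression is a small fraction of the induced level, as it should be, and those wells will then serve as my uninduced controls.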